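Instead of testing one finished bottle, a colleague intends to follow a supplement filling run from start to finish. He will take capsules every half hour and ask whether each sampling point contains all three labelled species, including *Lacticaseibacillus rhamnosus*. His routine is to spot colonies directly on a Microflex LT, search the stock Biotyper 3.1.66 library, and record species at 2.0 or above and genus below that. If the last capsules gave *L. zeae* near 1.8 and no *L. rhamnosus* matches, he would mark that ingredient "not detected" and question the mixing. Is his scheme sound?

The sampling is sound, but the recording rule could invent a mixing fault. With this instrument and library, some directly spotted *L. rhamnosus* colonies from supplements are reported as *L. zeae* between 1.700 and 1.999. Sampling along a production run does not change that. The lack of any *L. rhamnosus* match does not exclude the species, and cutting the name back to genus discards the information he needs. He should regard these colonies as probable *L. rhamnosus* and test for that first, as follows.

1. Restreak each on MRS and incubate anaerobically for 72 h at 37°C.
2. Suspend colonies in 0.4 ml TE. Add 0.1 ml TE containing 5 mg lysozyme and 5 μl mutanolysin (2,500 U/ml). After 1 h at 37°C, pellet the cells and extract DNA.
3. Prepare 20 μl reactions with buffer, 0.5 μM primers PrI/RhaII, 0.1 mM dNTP, 0.025 U/μl Taq and 2 μl DNA. Follow the MgCl₂ and cycling conditions published for this pair, which amplifies *L. rhamnosus* but not *L. zeae*.
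4. Run positive and negative controls alongside, and examine the products on 1.2% agarose.
5. Assign positives to *L. rhamnosus* and confirm them with a second species-specific PCR. Sequencing 16S is no substitute, as it separates these species unreliably.
6. Test any negative that has amplifiable DNA for *L. casei* and *L. paracasei*, remembering that it could be real *L. zeae*.

Only part of his collection will need this work. Most *L. rhamnosus* colonies are named correctly, and calls of 1.700–1.999 almost always hold for species other than *L. zeae* and *L. casei*.

He should expect nearly all the weak *L. zeae* isolates to amplify, and should mark *L. rhamnosus* as present at every sampling point that yields a confirmed positive.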